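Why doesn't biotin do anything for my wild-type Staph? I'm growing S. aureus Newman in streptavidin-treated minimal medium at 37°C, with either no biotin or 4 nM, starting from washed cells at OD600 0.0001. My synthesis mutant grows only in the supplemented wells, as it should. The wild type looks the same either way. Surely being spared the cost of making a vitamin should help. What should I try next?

Most people would first starve the inoculum through extra biotin-free passages. That is unlikely to help, because your mutant already shows that carryover and background are too low to support growth.

Move the experiment to 30°C instead. An expensive pathway isn't necessarily the one that sets growth rate, and at the optimum the wild type can do just as well making its own biotin. In the cold, a supply can cut doubling time by around a third. Adjusting membrane fatty acids may increase biotin demand, although that explanation is unproven.

Keep your medium and controls, but budget for the slower wells:

time = lag + doubling time × log2(target OD/starting OD)

Reaching OD 0.1 from your inoculum takes about ten doublings, so at four hours each you need about 40 hours plus any lag. Get each doubling time from ln2/slope, fitting ln(blank-corrected OD) over the exponential portion.

Experience varies from lab to lab, so verify this with fresh Newman cultures at both temperatures. If they still match, try above the optimum too, and state which conditions you tested.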